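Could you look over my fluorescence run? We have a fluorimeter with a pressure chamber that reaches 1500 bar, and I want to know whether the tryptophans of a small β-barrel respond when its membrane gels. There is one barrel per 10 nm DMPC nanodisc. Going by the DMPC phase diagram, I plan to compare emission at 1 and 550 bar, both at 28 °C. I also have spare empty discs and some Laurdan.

Plan to go well beyond 550 bar. The barrel disturbs packing in much of such a small disc and can raise the gelation pressure by 600–650 bar, equivalent to lowering the melting point about 10 °C. That applies whichever instrument is watching, so your two spectra could both describe fluid membranes.

1. Add the protein's contribution to the lipid estimate: 60 bar/°C × (28 − 25) °C + 600–650 bar gives roughly 800 bar. That is near the middle of your range, so keep 28 °C.
2. Put Laurdan into separate aliquots of loaded and empty discs. Record generalized polarization every 100 bar, waiting 15 minutes each time, and find each sigmoidal rise. This matters because the starting offset comes from a single system, and yours could differ even in direction.
3. Confirm that warming a few degrees shifts the rise upward in pressure and that a low-melting unsaturated lipid abolishes it.
4. Compare tryptophan emission in dye-free samples on either side of the loaded-disc transition.

Interpret a weak response cautiously. According to simulations, the two lipid layers closest to the protein remain disordered after the rest gels.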